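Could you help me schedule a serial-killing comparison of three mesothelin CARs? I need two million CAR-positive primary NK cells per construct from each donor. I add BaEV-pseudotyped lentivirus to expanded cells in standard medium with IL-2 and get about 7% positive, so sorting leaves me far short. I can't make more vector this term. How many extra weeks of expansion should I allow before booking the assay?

Your BaEV vector is working in unthickened medium, which probably explains much of the shortfall. Fix that before scheduling extra expansion. Calibrate methylcellulose to give 3 centipoise at 37°C with all additions counted, and go no thicker. Transduce every construct this way for 24 hours, then wash. Because NK cells express BaEV receptors, expect approximately fivefold more CAR-positive cells. Skip commercial enhancers, as they won't improve on this. Evidence is still sparse, so pilot against your current medium, check viability and killing, and book the assay from your day-nine counts.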